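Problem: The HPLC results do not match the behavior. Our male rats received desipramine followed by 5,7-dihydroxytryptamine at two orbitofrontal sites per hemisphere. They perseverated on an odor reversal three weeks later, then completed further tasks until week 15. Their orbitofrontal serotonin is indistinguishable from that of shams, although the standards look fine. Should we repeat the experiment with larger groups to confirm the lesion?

Likely cause: Serotonin has recovered. Cortical infusion leaves most raphe cell bodies alive, and an orbitofrontal deficit of around 80% at three weeks can vanish by about three months. Medial prefrontal recovery is less complete. Near-sham values are expected in your samples, and larger groups cannot detect a vanished deficit.

Fix: Prepare a separate cohort with the same infusions and its own shams, and collect it at three weeks, when reversal began. Use about 16 × (SD/difference)² + 1 rats per group for 80% power at a two-sided alpha of 0.05. Assuming an SD of 35 percentage points and an 80-point deficit, you need five, plus spares. Compare raw serotonin, noradrenaline and dopamine concentrations against shams, including in neighboring cortex. Do not normalize to medial prefrontal serotonin, which can rise.

Keep the original rats in the analysis, recognizing that the new cohort checks only the procedure. The pace of recovery is poorly mapped, so add a later collection before interpreting the later tasks as tests of depletion.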